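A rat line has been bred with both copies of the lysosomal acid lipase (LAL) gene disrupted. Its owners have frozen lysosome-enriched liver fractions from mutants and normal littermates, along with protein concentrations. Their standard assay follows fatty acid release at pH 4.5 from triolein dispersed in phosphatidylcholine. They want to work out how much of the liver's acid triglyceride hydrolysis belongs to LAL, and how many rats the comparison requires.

Put negatively charged phospholipid into the substrate before comparing any rats. The reason follows from writing the measured rate as a sum.

Let L be fully activated LAL activity, f the fraction an emulsion supports, and R the activity of other acid lipases on that emulsion. Then:

Wild-type rate = fL + R(wild type)

Mutant rate = R(mutant)

Difference Δ = fL − [R(mutant) − R(wild type)]

LAL needs negatively charged lipids for full activity, while the other enzymes do not. Phosphatidylcholine (PC) has no net charge, so it makes f small. If compensation or altered fraction composition also raises R(mutant), Δ can vanish although LAL is absent. More rats cannot enlarge Δ, but raising f can. The procedure follows from this.

1. Raise f by combining 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar) and, optionally, 17 µM bis(monoacylglycero)phosphate. Make a second emulsion with 45 µM PC alone to favour R.
2. Sonicate the dried lipids in 100 mM sodium acetate, pH 4.5, and add 5% fatty-acid-free albumin.
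3. Confirm lysosomal enrichment in both genotypes. Incubate each emulsion with an equal volume of each fraction (50 µg protein) for an hour at 37 °C, holding detergent constant.
4. Separate the terms using parallel tubes with vehicle, 20 µM Lalistat 2 (a LAL inhibitor) or 20 µM orlistat (a broad lipase inhibitor). Vehicle minus Lalistat estimates fL. Report the remainder, R, in absolute units.
5. Use the pilot's Δ and standard deviation to calculate n ≈ 16(SD/Δ)² + 1 per group for 80% power.

The model predicts a wider gap with the charged emulsion and almost no Lalistat effect in mutants. Orlistat should suppress most activity in both groups. Evidence for complete masking is thin and comes from mouse liver, so let this pilot establish its extent in rats.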